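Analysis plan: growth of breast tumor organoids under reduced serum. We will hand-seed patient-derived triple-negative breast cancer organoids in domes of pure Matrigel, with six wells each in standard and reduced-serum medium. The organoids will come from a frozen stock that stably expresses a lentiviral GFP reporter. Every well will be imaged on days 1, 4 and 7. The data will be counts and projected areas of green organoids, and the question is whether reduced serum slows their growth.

A hasty report might blame any dim organoids on the Matrigel and call for a different gel. That would confuse getting a reporter into cells with expressing one that is already there. Set Matrigel does prevent almost all labeling of these organoids when lentivirus is added to the medium above it, and that job calls for a 1:1 mixture of Matrigel and 0.5 wt% alginate microgels. Our stock already carries GFP, so no vector has to cross the gel, and the mixture would bring no labeling advantage.

We will therefore seed in pure Matrigel as planned. Exposure and segmentation thresholds will be fixed on day 1 and kept for all later images. Organoids will be outlined in the GFP channel, with brightfield used to resolve neighbors that touch.

For each well, we will divide the median area on days 4 and 7 by its day 1 value. Treating the well as the replicate, we will compare log fold changes between media and report the day 7 difference with its confidence interval.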